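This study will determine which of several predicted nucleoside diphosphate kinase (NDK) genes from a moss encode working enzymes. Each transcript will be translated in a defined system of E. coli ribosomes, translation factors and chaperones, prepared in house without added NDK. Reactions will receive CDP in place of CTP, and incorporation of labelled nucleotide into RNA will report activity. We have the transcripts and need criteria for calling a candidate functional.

A signal alone will not qualify a candidate, because bacterial NDK carried by other ingredients can produce it. Calls will require incorporation above a no-transcript control in a mixture prepared as follows.

Trigger factor will be excluded. It is optional for translation, and further columns may leave its associated NDK activity high. The other tagged proteins will undergo two sequential affinity purifications under stringent conditions. Ribosomes will receive two washes with 0.33 M KCl and 1% Triton X-100, followed by buffer exchange.

Cleanliness will be judged by ATP formation from ADP and CTP, with CTP-free controls to reveal myokinase activity. Components will be tested separately before and after processing, and the complete system against a blank and NDK standards. Since the supporting evidence comes from a single laboratory, these checks will govern acceptance of our batches.

Reduced protein production is anticipated. Negative candidates will therefore be checked for expression in retained, less purified mixture, and suspected folding failures will be retested only with trigger factor demonstrated to be free of NDK activity.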